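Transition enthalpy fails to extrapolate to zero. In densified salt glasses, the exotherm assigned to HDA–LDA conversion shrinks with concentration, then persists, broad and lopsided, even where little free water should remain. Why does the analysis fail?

The analysis most likely fails because it assigns the whole exotherm to HDA–LDA conversion. A densified glass also releases heat as it relaxes at ambient pressure, even if it never forms LDA, and can do so at almost the same temperature. That contribution is typically broad and lopsided, and it survives as the conversion disappears, so the total need not reach zero.

To test this, densify a solution too concentrated to form LDA, using the same pressure history. Scan it to just beyond the exotherm, cool and rescan, then subtract the second trace. A similar broad feature indicates relaxation. Diffraction should show a halo sliding toward the uncompressed glass position, with nothing growing near 1.7 Å⁻¹.

To decide which samples still convert, pressure-anneal them and look for a separate, lower glass transition in the first scan, near 120 K for LiCl. The same large transition near 140 K in both scans favors relaxation, but in the rescan alone it proves nothing. The behavior varies with salt and preparation, so cross-check by diffraction.

Next, fit the converting samples with separate sharp and broad components, and extrapolate only the sharp area, per mole of water, against the salt-to-water ratio. Do not subtract a constant, because relaxation also varies with composition. Annealing 10 to 20 K below the sharp onset can remove much of the overlap.

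If LDA does appear in concentrated samples, ice may have separated during cooling and then amorphized, leaving more free water than you calculated. Cool faster or under pressure. Also vary the baseline, since a nearby glass transition can distort the area. If the components remain inseparable, take the LDA fraction from diffraction or Raman spectra and avoid deriving a hydration number from the intercept.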